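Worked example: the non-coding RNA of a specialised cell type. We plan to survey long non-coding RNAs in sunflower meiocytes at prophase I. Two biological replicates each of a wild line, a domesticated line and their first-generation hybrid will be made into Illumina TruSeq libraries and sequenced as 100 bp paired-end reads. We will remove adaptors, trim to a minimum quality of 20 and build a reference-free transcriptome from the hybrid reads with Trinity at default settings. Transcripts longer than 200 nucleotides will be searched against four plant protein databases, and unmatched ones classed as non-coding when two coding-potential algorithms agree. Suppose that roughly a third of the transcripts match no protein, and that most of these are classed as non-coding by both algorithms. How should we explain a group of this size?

My first question is whether Trinity could have manufactured this group, since an invented sequence would match no protein and also look non-coding. For that to be the explanation, most of these contigs would have to be spurious. But Trinity builds contigs from overlapping 25-mers in actual reads, and its usual errors are fragmenting transcripts, joining them wrongly and separating alleles, the last especially in a hybrid. Chimeras and allelic copies of coding transcripts generally keep their protein matches. I would therefore expect artificial sequences to be a small minority.

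I take fragmentation more seriously. A detached untranslated region is real RNA that would pass both algorithms, and their agreement is weak reassurance because both rely on related sequence features. Such fragments, along with retained intron pieces, will inflate the count, particularly among short, rare contigs. However, well-expressed messenger RNAs usually assemble with their coding regions attached, and there is ample other material to fill this class. Sunflower has a large, repeat-rich genome, plants transcribe many intergenic and repeat-derived regions, and meiocytes undergo extensive chromatin reorganisation. Counting distinct transcripts also gives rare RNAs the same weight as abundant ones, so a third of the contigs may represent few of the reads.

I would explain the group as mostly real transcribed sequence, comprising a large population of candidate long non-coding RNAs with some fragments of coding genes mixed in. Alignment to a sunflower genome should place most of them contiguously or with ordinary splicing, and would flag those adjoining coding genes. The number alone establishes neither function nor meiotic specificity.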